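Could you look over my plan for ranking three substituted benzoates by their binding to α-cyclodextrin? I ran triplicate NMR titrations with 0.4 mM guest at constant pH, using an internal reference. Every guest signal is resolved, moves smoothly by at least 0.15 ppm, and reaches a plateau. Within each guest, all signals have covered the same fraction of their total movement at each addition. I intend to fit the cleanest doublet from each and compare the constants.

Go ahead and fit those doublets, allowing for the cyclodextrin used up by binding. With total guest P and total host L, set S = P + L + Kd and fit δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P).

Choosing a single signal causes trouble when protons within a molecule trace differently shaped curves, or when the chosen shift is too small or straight to define a constant. The affinity order can then depend on which peak someone happened to pick. Your signals all move substantially, level off, and advance by the same fraction at every addition. Since that fractional progress determines Kd, any of them would give you the same answer within noise.

Fit each replicate separately and look at the residuals as you normally would. Then calculate a mean log Kd and confidence interval for each benzoate, and put the lowest first. Treat differences within experimental uncertainty as unresolved. In your methods, say which doublets you used and that the remaining signals tracked them.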